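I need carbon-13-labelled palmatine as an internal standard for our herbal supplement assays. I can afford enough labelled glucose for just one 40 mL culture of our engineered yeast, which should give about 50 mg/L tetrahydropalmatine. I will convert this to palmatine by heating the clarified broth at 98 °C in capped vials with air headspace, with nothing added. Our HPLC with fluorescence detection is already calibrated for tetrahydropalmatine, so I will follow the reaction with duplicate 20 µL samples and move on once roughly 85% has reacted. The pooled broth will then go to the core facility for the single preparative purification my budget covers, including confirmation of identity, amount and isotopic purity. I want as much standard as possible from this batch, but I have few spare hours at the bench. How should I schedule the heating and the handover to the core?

Forty millilitres at 50 mg/L gives me only 2 mg of tetrahydropalmatine, and I get one purification. My stopping rule measures how much starting material has gone, which tells me the yield only if it becomes palmatine promptly.

That is doubtful. The conversion removes four electrons and should pass through a partly oxidized dihydro or iminium form. If the second oxidation is slower, I could see 85% consumption while much of the batch is still intermediate. The core would then separate that away, and its analysis would reveal the loss too late. Side reactions in the broth would look like progress too, and duplicate samples would simply agree on the same misleading number.

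Other losses seem smaller. Ten duplicate samplings cost just 1% of the broth, and caps limit evaporation. I have about six micromoles of substrate, and each millilitre of air holds about eight of oxygen, so generous headspace should suffice even with the broth consuming some. Heating should not dislodge the carbon label.

I could just heat for longer. Palmatine is aromatic and probably fairly tolerant, but I do not know whether the lag is hours or days, or how well it survives in hot broth. I am unsure how much intermediate will build up, but quite sure my present assay cannot tell me. Palmatine absorbs strongly near 345 nm, so its separated peak on a UV detector, compared with the unlabelled standard for our supplement assays, would answer directly.

So I will rehearse before committing the labelled batch, spiking unlabelled tetrahydropalmatine into ordinary spent broth with the same vials and fill. I can pull and freeze a vial each morning and evening for about three days, then run them together on an HPLC with UV detection, extending the series if palmatine is still rising. That costs little bench time. I will heat the labelled broth for the time that gives the most palmatine and book the core provisionally for afterwards, handing over once two well-spaced samples confirm that the palmatine peak itself has levelled off.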